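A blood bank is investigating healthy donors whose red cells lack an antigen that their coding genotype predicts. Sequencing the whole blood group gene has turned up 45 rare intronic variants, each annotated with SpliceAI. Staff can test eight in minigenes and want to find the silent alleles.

**Would a generous SpliceAI threshold be enough?**

No. Branchpoint damage can score as low as zero, beyond the reach of any useful threshold.

**How should staff find such variants?**

They should intersect all 45 with experimental and predicted branchpoint maps, keeping changes at the branchpoint or the two bases upstream. These get their own ranking, led by motif deletions and branchpoint or −2 changes.

**What else deserves a minigene?**

Variants creating an acceptor dinucleotide between the branchpoint and natural acceptor do. Both classes need reserved places, whatever SpliceAI says.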